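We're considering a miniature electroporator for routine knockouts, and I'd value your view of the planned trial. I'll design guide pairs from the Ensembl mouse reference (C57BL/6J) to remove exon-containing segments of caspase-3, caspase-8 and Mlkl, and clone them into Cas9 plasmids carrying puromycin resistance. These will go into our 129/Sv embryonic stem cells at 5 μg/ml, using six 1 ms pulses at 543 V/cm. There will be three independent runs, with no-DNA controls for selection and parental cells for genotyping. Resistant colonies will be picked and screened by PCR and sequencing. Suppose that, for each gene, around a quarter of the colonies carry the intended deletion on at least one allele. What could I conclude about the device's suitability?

From the cell's side, the device's job is brief. Six pulses open the membrane, plasmid enters, and the membrane reseals over minutes. Cas9 cuts over the following days, and puromycin removes cells that received too little DNA. The deletion is then inherited, so it is still there at picking. Your quarter therefore describes successfully transfected survivors, and colony yield per input cell tells you about delivery and survival.

The guides meet 129/Sv DNA, where a variant could spoil a target designed from C57BL/6J. Such differences are uncommon within any one short target and would lower editing, so they cannot explain sequence-confirmed deletions at three loci.

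Losing a death gene might also help a cell survive the procedure. However, it faces the pulses with its existing proteins intact, and these losses would not let an untransfected cell keep growing in puromycin. Similar frequencies across three different genes argue against major enrichment.

You could conclude that the device is suitable for routine plasmid-based deletions in these cells, provided the runs give enough colonies and the no-DNA controls die. Picking 24 colonies should yield roughly six carrying a deletion. Complete knockouts will be fewer, so check the second allele and protein loss in clones you keep.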